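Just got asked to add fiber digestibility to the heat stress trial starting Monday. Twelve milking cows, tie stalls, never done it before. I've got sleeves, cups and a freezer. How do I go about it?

Use uNDF240 as an internal marker, so you only need feed, refusals and fecal grabs.

After ideally two weeks on treatment, take about 200 g of rectal feces every nine hours for three days, eight samples per cow. Freeze them, pooling equal amounts by cow and period. Record intakes and freeze TMR and refusals daily, starting a day earlier. Sample any baseline period the same way, and freeze promptly in the heat.

Send the composites to a forage lab for drying, grinding, NDF and uNDF240 by wet chemistry, allowing about three weeks. NDF digestibility (%) is 100 × [1 − (diet uNDF / fecal uNDF) × (fecal NDF / diet NDF)], with diet values corrected for refusals.

If nights are impossible, sample three times daily for four days, staggering the times. Avoid relying on one time, since fecal uNDF cycles daily and grabs soon after morning feeding can understate digestibility. Heat may shift that cycle by changing when cows eat.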